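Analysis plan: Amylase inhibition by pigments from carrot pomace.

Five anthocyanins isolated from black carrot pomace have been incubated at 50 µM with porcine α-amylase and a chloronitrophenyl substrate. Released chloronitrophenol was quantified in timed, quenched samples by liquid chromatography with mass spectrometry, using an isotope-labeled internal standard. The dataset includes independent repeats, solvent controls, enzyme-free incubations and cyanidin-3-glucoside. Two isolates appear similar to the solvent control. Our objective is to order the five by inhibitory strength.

We considered whether the two apparent nulls require a second technique. That need arises when chloronitrophenol is measured by absorbance at 405 nm, where black carrot isolates can raise the apparent rate and mask inhibition despite blank correction. Our product was measured by mass, so these rates are already independent of its color. The standard analysis will proceed without added calorimetry.

Ratios of product to internal standard will be converted to concentrations from the calibration curve. We will fit the initial linear part of each time course and subtract the corresponding enzyme-free slope. Percent inhibition will be 100 × (control rate − isolate rate)/control rate.

Isolates will be ordered by mean inhibition, with confidence intervals from the independent repeats. An interval spanning zero will be reported as no inhibition detected at 50 µM. We will infer neither constants nor mechanisms from this one dose.

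Because black carrot potency is inconsistent across laboratories, the order may not generalize. The analyst should verify stock concentrations and compare each isolate with the included cyanidin-3-glucoside.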